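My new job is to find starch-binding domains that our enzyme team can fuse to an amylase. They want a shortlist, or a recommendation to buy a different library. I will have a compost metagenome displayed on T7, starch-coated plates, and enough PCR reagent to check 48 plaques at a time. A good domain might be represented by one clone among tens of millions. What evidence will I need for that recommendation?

Most people would pan three times, pick plaques and reject the library if nothing recurred. But I could get that result from a selection that is working. A fucose-binding clone panned on mucin needs six or more rounds to climb from one in 10⁸ to about 10%. At a steady 15-fold gain, it is only one in 30,000 after round three, far beyond the reach of my 48 plaques.

That rate isn't established for starch, so I need my own control. I'll mix a known starch binder into insertless phage at several ratios, including the rarest I must recover. I'll pan as planned, run plaque PCR each round and note when it reaches about 10%. If it never appears, I'll review coating, washing and elution before using the library. If it rises quickly, I still can't assume unknown binders will.

I'll shortlist recurring inserts after sequencing them and testing the purified proteins, since some enriched clones show no detectable binding. My recommendation will wait for at least six rounds, and I'll schedule eight unless the control needs more.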